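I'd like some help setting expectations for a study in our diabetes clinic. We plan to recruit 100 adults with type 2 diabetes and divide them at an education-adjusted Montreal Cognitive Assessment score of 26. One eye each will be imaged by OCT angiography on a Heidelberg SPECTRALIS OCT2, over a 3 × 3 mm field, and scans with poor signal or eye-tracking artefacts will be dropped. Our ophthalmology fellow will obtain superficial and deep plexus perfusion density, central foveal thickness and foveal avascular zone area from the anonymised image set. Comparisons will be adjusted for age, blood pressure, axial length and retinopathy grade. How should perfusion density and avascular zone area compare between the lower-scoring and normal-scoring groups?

The retina and brain have similar small vessels, and diabetes damages both. If microvascular disease contributes to poorer cognition in your patients, the lower scorers should tend to have more retinal capillary loss. That reduces perfusion density and, where capillaries bordering the fovea drop out, enlarges the avascular zone. The deep plexus is often affected early in diabetes, so it may show the clearer difference.

Could the fellow's judgement create or hide such a pattern? Perfusion density is normally calculated by software, with judgement entering mainly through segmentation corrections and outlining of the avascular zone. One person reads all the scans, so any consistent habit applies to both groups. To create a difference, those decisions would have to track cognitive score, which anonymised images do not reveal. The remaining inconsistency should be small beside the variation between patients, so it does not change the expectation.

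The likely effect is modest. Adjusting for age, blood pressure and retinopathy grade will remove some of the crude difference, because all three can accompany both capillary loss and poorer cognition. With roughly 50 people per group, you would have about 80% power for a difference of 0.55–0.6 standard deviations, and somewhat less after exclusions or with an uneven split. Avascular zone area varies severalfold even among healthy eyes, which makes a small enlargement particularly hard to detect.

Expect slightly lower perfusion density in the group scoring below 26, as a rough estimate by one to a few percentage points and probably most clearly in the deep plexus. Their avascular zone should be similar or slightly larger, and that difference may well fall short of significance. Individual values will overlap widely for both measures.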